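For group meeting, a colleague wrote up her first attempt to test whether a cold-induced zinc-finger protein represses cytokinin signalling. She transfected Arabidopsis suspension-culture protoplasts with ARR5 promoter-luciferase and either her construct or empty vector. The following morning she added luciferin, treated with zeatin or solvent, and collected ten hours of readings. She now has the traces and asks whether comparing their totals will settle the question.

**Review:** These traces are unlikely to settle it, because the design leaves very little response to repress. Similar totals would not rule out her protein.

The first problem is the overnight wait. Basal luminescence climbs during that time and obscures most of the induction, probably through accumulated luciferase. She should repeat the experiment with readings starting six hours after transfection, add 1 µM trans-zeatin or solvent at seven hours, and stop at seventeen.

The second problem is relying on the cells' own B-type regulators. Even with an early start, hormone may increase integrated light by under ten percent. She should supply 1 µg ARR2 plasmid alongside 3 µg reporter per 200,000 protoplasts, which typically makes the hormone-dependent signal about an order of magnitude larger. ARR2 plus ARR22 will show whether a known inhibitor is detectable.

With four to six transfections per condition, she should subtract the post-treatment area under the solvent curve from that under the zeatin curve. Dividing this difference with her protein by the difference without it gives the fraction of response remaining.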